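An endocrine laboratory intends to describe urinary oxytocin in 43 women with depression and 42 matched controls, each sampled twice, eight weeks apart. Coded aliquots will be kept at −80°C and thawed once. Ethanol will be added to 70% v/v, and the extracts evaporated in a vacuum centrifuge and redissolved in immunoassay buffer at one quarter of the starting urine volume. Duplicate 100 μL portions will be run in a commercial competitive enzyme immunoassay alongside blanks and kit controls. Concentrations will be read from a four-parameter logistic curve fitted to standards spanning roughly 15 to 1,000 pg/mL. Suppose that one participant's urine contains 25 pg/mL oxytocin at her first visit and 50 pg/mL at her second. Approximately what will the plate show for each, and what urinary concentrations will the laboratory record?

The extraction concentrates the urine fourfold, so the extracts should contain about 100 and 200 pg/mL, or 10 and 20 pg per well. Both lie comfortably within the standard curve. Because the assay is competitive, the second visit's wells will develop less colour than the first's, and both will be paler than the zero standard.

Loss of oxytocin during extraction could lower these readings, but a large loss would require the peptide to precipitate, degrade or fail to redissolve. Oxytocin is a small peptide that stays soluble in 70% ethanol, and urine has little protein to carry it into a pellet. It is not volatile, tolerates vacuum drying and dissolves readily in assay buffer. Even a handling loss of roughly 10 to 20% would affect both visits similarly and preserve the doubling.

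The straightforward calculation therefore holds. The plate will read about 100 and 200 pg/mL, and after dividing by four the laboratory will record approximately 25 and 50 pg/mL, or slightly less.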